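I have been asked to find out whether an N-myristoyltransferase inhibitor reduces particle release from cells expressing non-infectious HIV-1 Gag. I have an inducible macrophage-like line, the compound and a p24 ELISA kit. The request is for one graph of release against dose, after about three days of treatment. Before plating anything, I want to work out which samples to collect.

My first instinct is that less myristoylation means less budding and so less p24. The last link is unsafe. The kit detects soluble Gag as well as particles, and unassembled Gag can apparently still get out. Total p24 could roughly triple with no detectable particles left, and ELISA plus lysate would then tell me that budding had improved. Above all, I need a separate particle measurement.

I will start with a dose that reduces clickable myristate analog incorporation and preserves viability, since dying cells release Gag. The window may be narrow enough that doubling a tolerated dose is toxic.

At harvest, I will lyse the cells, clear the medium at 3,000 g for 10 minutes and keep an ELISA aliquot. The remainder goes through 20% sucrose at roughly 120,000 g for one hour at 4°C. I will blot equal proportions of each pellet, plus the lysates.

For total, pelleted and cellular Gag, I will calculate treated divided by matched vehicle. If these go up, go down and hold steady, respectively, that points to blocked assembly with soluble release. The ELISA axis will read "total supernatant p24".

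An empty pellet needs controls. Spiking treated medium with vehicle supernatant should restore the band. Adding 1% NP-40 before spinning will test whether pelleting depends on membranes. A proteasome inhibitor will test whether degradation explains the loss, though I do not expect rescue. By imaging, I should see the loss of Gag clusters that colocalize with CD81. I will also assay the layer above the cushion, because soluble release is otherwise only inferred, and its route is unknown.

The size of the rise rests on one engineered, protease-deficient line. Infected primary macrophages can hold less Gag after treatment, so their p24 need not rise. The drug also acts on host proteins, so I will not assume the same increase for myristoylation-site mutants or other assembly inhibitors.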